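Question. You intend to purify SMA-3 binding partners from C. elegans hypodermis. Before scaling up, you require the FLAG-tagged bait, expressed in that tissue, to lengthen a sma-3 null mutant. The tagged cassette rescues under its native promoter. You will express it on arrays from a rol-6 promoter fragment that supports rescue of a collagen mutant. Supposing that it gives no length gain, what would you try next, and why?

Model answer. The driver and the bait have each been validated, but never together. Parts that work separately can fail as a pair, because proteins differ in when and how abundantly they must be made.

Here a collagen promoter is supplying a signal transducer. Both rol-6 and dpy-7 can fail in this role, conceivably because molt-linked transcription leaves the Smad scarce at critical times. Rejecting the bait or the tissue would therefore be premature.

I would rebuild with elt-3 and look for partial rescue over siblings in several lines. Because findings differ among groups, I would measure rol-6 and native-promoter lines in parallel. I would also compare pharyngeal SMA-3 with and without the rol-6 construct, since added length would reveal a hypodermal contribution hidden in the single test. For purification, I would use an elt-3 line with confirmed rescue.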